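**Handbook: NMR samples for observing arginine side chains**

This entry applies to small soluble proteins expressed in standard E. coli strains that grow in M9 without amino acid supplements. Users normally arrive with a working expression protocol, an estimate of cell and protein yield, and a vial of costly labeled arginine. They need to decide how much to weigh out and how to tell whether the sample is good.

1. **Allow 80 mg/L of free arginine, or 100–120 mg/L for safety.** Yield calculations suggest 30–50 mg/L, but feedback inhibition does not make that sufficient. The dose response is sigmoidal, remaining poor through about 40 mg/L and topping 85% at 80–120 mg/L.
2. **When stock is short, cut the volume.** Diluting the label sacrifices a disproportionate share of signal.
3. **Account for the salt.** Weigh 1.2 times as much hydrochloride, because the dose refers to the free amino acid. Convert trifluoroacetate by cation exchange, eluting with dilute ammonia.
4. **Feed at an OD600 near 0.6 and induce 30 minutes later.** This allows uptake before expression. Harvest after three hours at 37 °C.
5. **Measure enrichment, because experience elsewhere is mixed.** Compare 1H–13C HSQC heights with concentrated unlabeled protein. Average 0.011 × R/s, where R is each arginine Cδ–Hδ labeled-to-reference ratio and s is the mean methyl ratio.
6. **Retest 40–160 mg/L whenever conditions change.** These doses rest on one protein and one strain. Adopt the lowest dose on the fitted plateau.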